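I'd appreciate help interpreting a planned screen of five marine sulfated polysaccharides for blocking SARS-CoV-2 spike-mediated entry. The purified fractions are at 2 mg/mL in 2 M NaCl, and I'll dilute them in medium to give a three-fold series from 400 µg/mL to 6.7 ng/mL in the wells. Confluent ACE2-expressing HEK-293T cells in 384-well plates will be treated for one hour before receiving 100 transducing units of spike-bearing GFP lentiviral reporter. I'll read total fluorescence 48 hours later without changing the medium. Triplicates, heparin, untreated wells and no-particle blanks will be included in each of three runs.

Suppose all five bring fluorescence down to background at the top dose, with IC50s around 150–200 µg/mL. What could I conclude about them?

You couldn't conclude that any of them blocks entry, because the salt in your stocks could produce that whole result.

Reaching 400 µg/mL from 2 mg/mL is only a fivefold dilution, so the top wells receive 400 mM extra NaCl. That takes the medium from about 300 to roughly 1,000 mOsm/kg, which will kill HEK-293T cells over 48 hours. At your IC50s, the added NaCl is still 150–200 mM, roughly doubling normal osmolality. That is enough to arrest growth and kill many cells, and total GFP will fall accordingly. Five different fractions sharing nearly the same IC50 is just what a common vehicle would cause.

The polysaccharides could conceivably be toxic themselves, but such polymers are often tolerated at these concentrations, whereas this salt load is predictably harmful. Your controls won't reveal it, since untreated wells lack the salt, as will heparin unless it is prepared the same way. The lack of inhibition at lower doses would, if anything, argue that none is a potent blocker.

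Dialyse or desalt the fractions into PBS or water, recheck their concentrations and repeat with the vehicle matched across wells. Measure viability in parallel at 48 hours, and run a 2 M NaCl vehicle through the original dilution series to see how much of the curve it reproduces. Inhibition that survives desalting in healthy cells would be worth pursuing as an entry effect.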